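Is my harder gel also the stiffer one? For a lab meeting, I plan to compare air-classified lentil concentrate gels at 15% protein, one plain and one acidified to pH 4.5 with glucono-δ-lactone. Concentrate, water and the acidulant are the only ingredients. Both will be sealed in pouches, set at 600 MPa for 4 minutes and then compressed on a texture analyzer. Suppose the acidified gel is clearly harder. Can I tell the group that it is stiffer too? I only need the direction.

Yes. That reading goes wrong when air-classified pulse gels are heat-set with calcium chloride and no acid, because hardness then drops with no clear change in the small-strain modulus, G′. Yours are calcium-free and set by pressure. In these gels, acidifying to pH 4.5 raises both hardness and G′, so compression points the right way for stiffness. Test equally sized replicates at identical settings, compare their peak forces, and label the numbers as hardness. Go ahead and describe the harder, acidified gel as the stiffer one.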